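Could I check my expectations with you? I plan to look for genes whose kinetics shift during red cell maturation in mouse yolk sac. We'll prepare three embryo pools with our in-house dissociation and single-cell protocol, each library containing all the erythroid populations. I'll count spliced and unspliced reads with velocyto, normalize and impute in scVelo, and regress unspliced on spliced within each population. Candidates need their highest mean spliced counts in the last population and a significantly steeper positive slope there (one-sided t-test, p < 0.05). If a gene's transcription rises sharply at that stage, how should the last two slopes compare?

I'll start with what the slope responds to. Unspliced counts follow transcription quickly, whereas spliced counts accumulate and decay more slowly. With unchanged kinetics near steady state, cells lie along a line whose slope is the degradation rate divided by the splicing rate, scaled by capture efficiency. If transcription climbs as cells pass through the last population, unspliced RNA runs ahead of spliced and the trajectory bends upward. Without such a change, I would expect a similar slope or a flattening.

Could the in-house protocol produce that bend? Internal priming and nuclear RNA recovery certainly affect unspliced counts. But all the populations share each library, so a gene's capture bias should multiply both slopes by about the same factor and preserve their order. To mislead me, it would have to change sharply between neighbouring stages. That is possible as cells mature, but I would expect it to shift many genes together, which stable genes would reveal. It is unlikely to overturn a sharp, gene-specific rise.

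I also wonder about timing. If transcription jumped and settled before most of the last population was sampled, unspliced RNA would plateau while spliced RNA caught up, giving a shallow slope. That could lose some genes, but maturation is continuous, and a rise occurring within that stage should be represented among its cells. Finally, imputation makes neighbouring cells dependent, so the t-test will overstate certainty. That matters for marginal candidates much more than for the direction of a large change.

So I expect the last population to have a steeper positive slope than the penultimate one, along with the highest mean spliced counts, and your screen should pick up such a gene. I would treat hits as candidates for changed kinetics, since slower splicing or faster decay can also steepen the slope, and look for a rise in unspliced counts in each pool before imputation to support increased transcription.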